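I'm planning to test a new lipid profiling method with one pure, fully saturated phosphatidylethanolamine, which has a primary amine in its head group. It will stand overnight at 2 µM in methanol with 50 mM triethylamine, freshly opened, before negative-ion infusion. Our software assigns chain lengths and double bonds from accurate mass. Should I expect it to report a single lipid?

Most people would worry about overnight oxidation, but your saturated chains make that unlikely.

I'd pay more attention to the long contact between a scarce, reactive molecule and an abundant additive. A method can build new species from a pure input, and they are especially convincing when they land where a real one would. In plant splicing assays, PCR of wholly unspliced template can give a small peak at the spliced size, probably because a double hairpin is miscopied.

For you, the additive is triethylamine and the vulnerable site is the head group. A product formed there would reduce the true lipid's signal and could be listed as a second lipid.

Even fresh or distilled triethylamine can contain acetaldehyde. With peptides, it condenses on the N-terminal amine and adds 26.016 Da. I suspect your lipid could do likewise, though I can't give you a yield. That increment is exactly what two extra chain carbons and one double bond would add, so accurate mass won't rescue the assignment.

Be prepared for two entries, and test it. Run the standard without triethylamine, with it, and with triethylamine that has stood for 20 minutes at room temperature with 7–9 mol% n-propylamine. This pretreatment suppresses the peptide adducts. If +26 appears only with untreated base, adopt the pretreatment for your profiling.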